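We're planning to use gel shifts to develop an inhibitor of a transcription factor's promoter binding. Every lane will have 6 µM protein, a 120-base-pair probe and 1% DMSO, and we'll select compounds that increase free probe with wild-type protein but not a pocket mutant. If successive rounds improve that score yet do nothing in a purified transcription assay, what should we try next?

Most people would first blame the solvent, but yours is equal in every lane, so it can't explain differences between compounds.

I'd question the score, which assigns all unavailable probe to a single fate. Whenever a quantity is obtained by difference, unrelated losses get booked to it. Pharmacologists meet this when they equate drug disappearance with metabolism: much can vanish by other routes, and nobody knows why that loss varies between enzyme preparations.

Your probe may be disappearing into nonspecific protein-DNA precipitate. A compound that prevents this increases free probe with almost no effect on promoter affinity, so you could be breeding better solubilizers. They would pass your mutant control, because they also have to occupy the pocket.

Before making more compounds, titrate the protein against the promoter and unrelated DNA of similar length. If both vanish or lodge in the wells without discrete bands, suspect aggregation. Rerun your best hits, measuring soluble complex apart from well signal, and normalize to the DNA-only lane so that lost material shows. Finally, centrifuge the mixtures and determine Kd in solution with vehicle, saturating compound and a nonbinding analogue. Lower the protein concentration if much of it pellets. Advance only compounds that weaken binding well beyond replicate variation and the analogue's effect.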